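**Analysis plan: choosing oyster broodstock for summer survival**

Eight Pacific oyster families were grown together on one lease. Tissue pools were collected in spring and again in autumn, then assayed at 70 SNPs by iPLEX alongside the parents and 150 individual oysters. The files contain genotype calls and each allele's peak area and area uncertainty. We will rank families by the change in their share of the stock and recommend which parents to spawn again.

We will first subtract each peak's uncertainty from its area, giving x for A and y for B. This can shrink homozygote scatter from spurious peaks while scarcely affecting heterozygotes. After excluding totals below about 3 and zeroing negatives, we will calculate p = atan2(y, x)/(π/2).

Pool frequencies for estimating shares will be interpolated between each SNP's individual AA, AB and BB means, assigned 0, 0.5 and 1, and clamped. Heterozygote correction alone would leave displaced homozygotes biasing those shares.

Because improved rankings are unproven, we will compare cluster plots with and without subtraction and inspect rare alleles.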